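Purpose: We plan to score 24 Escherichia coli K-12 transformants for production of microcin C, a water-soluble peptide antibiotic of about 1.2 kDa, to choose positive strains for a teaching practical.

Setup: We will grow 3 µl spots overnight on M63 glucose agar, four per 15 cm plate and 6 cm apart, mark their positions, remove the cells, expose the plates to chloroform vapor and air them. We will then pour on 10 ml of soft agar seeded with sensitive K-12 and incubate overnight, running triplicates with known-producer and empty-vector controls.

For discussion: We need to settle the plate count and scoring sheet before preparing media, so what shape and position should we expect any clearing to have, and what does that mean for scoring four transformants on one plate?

Microcin C is exported as the cells grow, and a soluble peptide of 1.2 kDa moves readily through agar. It will already have spread beneath and around each spot when we remove the cells, and it will keep spreading into the overlay. We should therefore expect a roughly circular clearing centered on each producer's mark, covering the old footprint and extending beyond it, probably by several millimeters to a centimeter or so.

Neighboring zones would each need a radius of 3 cm to touch. A molecule this size typically diffuses about a centimeter over two nights, so even a strong producer is unlikely to inhibit that far out. We can be fairly confident of assigning every zone to its own spot.

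A gap in the lawn only tells us that the indicator failed to grow, which leftover chloroform could also cause. However, we air the plates, and vapor damage would not form circles around particular marks. Glucose depletion or acid from the original growth would be centered on a mark, but M63 is buffered, and the empty-vector strain should show any such effect just as strongly. Producer cells could hide a zone by regrowing in it, but removal and chloroform take care of that. An overlay too dense or too rich to show inhibition would reveal itself through a poor zone from the known producer. A few colonies inside an otherwise clear circle would most likely be resistant indicator mutants and would not make that spot negative.

We can go ahead with four spots per plate. Each replicate needs six plates for the 24 transformants, and a seventh makes room for two spots of each control, giving 21 plates and 210 ml of soft agar in all. The sheet should have one row per spot, recording strain, replicate, plate, position, zone diameter and whether the zone is clear or hazy. We will choose strains that give a centered clearing plainly exceeding any empty-vector effect in all three replicates.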